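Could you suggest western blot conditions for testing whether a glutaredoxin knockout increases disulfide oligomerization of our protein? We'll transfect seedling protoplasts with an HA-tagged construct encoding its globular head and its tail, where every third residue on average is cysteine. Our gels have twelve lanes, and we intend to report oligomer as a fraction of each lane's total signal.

Uneven loading is the usual worry, but your within-lane fraction largely cancels it.

Consider instead how many redundant connections each subunit can make. Wherever there is more input than the output can register, changing that input does little. Channel physiologists meet this when large changes in a concentrated labelling reagent scarcely alter the reaction rate, probably because exposure of the site has become limiting.

For you, the input is crosslinking and the output is oligomer fraction. A single disulfide probably retains a subunit, so wild type may already read nearly 100%, and a more heavily linked knockout would be called unchanged.

Use partial reduction to bring the comparison into range. Add 100 mM N-ethylmaleimide at lysis, and begin with 0, 1, 4, 10 and 30% β-mercaptoethanol, a series you may need to adjust. Expect that the supposedly complete 4% could leave plenty of oligomer. Heat equal protein concentrations at 98°C for ten minutes. Five genotype pairs, a ladder and a negative control fill your gel. Then replicate at whichever dose gives wild type clear monomer and oligomer.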